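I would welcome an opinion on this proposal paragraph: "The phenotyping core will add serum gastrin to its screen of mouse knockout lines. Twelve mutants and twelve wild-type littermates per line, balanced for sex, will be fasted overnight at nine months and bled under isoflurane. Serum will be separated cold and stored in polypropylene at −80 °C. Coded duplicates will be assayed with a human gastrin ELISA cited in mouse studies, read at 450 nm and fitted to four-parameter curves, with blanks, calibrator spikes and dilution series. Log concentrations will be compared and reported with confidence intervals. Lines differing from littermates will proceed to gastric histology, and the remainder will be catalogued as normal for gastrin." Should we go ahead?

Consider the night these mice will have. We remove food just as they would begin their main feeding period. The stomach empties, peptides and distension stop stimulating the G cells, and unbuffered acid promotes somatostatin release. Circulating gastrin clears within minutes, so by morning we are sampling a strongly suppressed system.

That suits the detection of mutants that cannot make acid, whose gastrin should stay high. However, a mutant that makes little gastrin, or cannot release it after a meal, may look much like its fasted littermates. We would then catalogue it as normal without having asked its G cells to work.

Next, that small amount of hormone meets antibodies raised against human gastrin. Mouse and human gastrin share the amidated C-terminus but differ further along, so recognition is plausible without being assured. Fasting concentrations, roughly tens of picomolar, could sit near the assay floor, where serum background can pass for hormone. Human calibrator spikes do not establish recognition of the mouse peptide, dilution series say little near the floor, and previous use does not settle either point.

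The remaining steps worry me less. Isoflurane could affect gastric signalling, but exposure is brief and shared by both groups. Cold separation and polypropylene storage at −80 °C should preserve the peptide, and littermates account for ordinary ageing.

Which of these could make the catalogue wrong? The fast only limits its scope, since fasting gastrin is a standard measure and a normal entry would refer to that state. An unresponsive kit would undermine every entry. If background supplies much of the signal, a mutant with truly raised gastrin could read like its littermates, with tight duplicates and a narrow confidence interval. Spikes could still recover, and a cross-reacting substance could still dilute linearly. Because only lines that differ go to histology, we would never discover the error. Nothing in the proposal shows that the kit can see a rise we already know is present in a mouse.

I would therefore make the screen conditional on one biological validation. We should assay about four mice with established high gastrin, such as mutants that cannot secrete acid, beside four matched normal mice, all fasted and bled as proposed. Diluting the high sera towards the normal range will help show whether a modest rise is visible too. If the groups separate clearly, by roughly the expected amount, we go ahead. If the difference is absent or strongly compressed, we switch to a mouse-validated radioimmunoassay before calling any line normal.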